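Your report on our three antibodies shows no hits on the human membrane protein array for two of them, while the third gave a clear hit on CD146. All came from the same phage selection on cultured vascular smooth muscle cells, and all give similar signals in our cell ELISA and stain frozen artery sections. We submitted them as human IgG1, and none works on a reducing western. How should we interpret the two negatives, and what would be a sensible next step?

The negatives leave both targets unidentified, but don't mean the antibodies failed. My first suspicion is extracellular matrix, which smooth muscle cells deposit abundantly and membrane protein arrays largely omit. Alternatively, the targets may be missing or poorly expressed, or require a partner subunit or cell-specific modification. Negative westerns merely suggest conformational epitopes.

I'd run flow on live, EDTA-lifted cells alongside an ELISA on decellularized cultures, including medium-only wells with the same coating, an isotype control and your CD146 antibody.

If binding stays with the matrix, test fibronectin, collagens and laminins by ELISA. If flow is positive, use surface biotinylation, mild-detergent immunoprecipitation and mass spectrometry, then confirm by knockdown. If neither is positive, stain permeabilized cells for an intracellular target.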